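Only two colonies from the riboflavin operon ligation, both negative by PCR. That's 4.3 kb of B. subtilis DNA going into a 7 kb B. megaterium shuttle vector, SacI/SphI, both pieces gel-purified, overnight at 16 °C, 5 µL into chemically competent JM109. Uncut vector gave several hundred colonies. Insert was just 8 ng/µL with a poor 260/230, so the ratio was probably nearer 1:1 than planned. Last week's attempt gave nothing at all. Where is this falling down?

Your competent cells are the likeliest problem. If the control used 1 to 10 ng, several hundred colonies means only about 10⁴ to 10⁶ per µg, and an 11.3 kb ligation needs nearer 10⁸. Check with 100 pg of pUC19, then buy high-efficiency cells or electroporate a desalted ligation into DH10B.

The dilute, dirty insert comes next. A 1:1 ratio is workable and 260/230 is unreliable at 8 ng/µL, but salt carryover and UV damage both hurt. Digest 3 to 5 µg, excise under blue light, wash the column twice and elute in 15 µL of warm buffer. Ligate 50 ng of vector with 90 ng of insert, about 3:1, in fresh ligase buffer. If the insert is a PCR product, allow about six bases outside each site.

Include vector alone and singly cut vector with and without ligase. If good cells give no increase with ligase, replace the ligase and buffer. Many vector-only colonies indicate incomplete digestion.

If the controls work but you still get only empties, the operon may be burdening E. coli. Plate at 30 °C, wait two days and screen small colonies with a short junction PCR, since a 4.3 kb colony PCR can fail on true positives. Failing that, clone into a low-copy vector first or try Gibson assembly.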